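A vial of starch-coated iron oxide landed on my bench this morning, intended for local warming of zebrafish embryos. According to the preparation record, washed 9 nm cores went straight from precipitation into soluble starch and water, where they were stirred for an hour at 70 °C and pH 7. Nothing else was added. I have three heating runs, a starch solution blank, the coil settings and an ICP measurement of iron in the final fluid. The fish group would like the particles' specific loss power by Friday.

I should use the ICP iron concentration and do the ordinary calculation. The hour at 70 °C made me pause, because a similar step in concentrated citric acid can eat into the cores. Around half the iron may then end up dissolved or in fragments too small to heat, while still registering in the assay. For a fluid like that, I would obtain the magnetic oxide mass from the spontaneous moment of a frozen aliquot.

These cores, however, were warmed with only starch in neutral water. There was no citric acid to attack them, and warmth alone does not dissolve iron oxide under those conditions. I can take the measured iron as belonging to the particles.

First I will fit the early, nearly straight part of each temperature trace to find dT/dt. I will subtract the rate for the starch blank at the same coil settings and allow for heat lost to the surroundings. Multiplying the corrected rate by the sample's heat capacity, in joules per kelvin, gives the power in watts.

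Next I will multiply the iron concentration by the volume in the heating tube and convert to grams. Power divided by this mass is the specific loss power per gram of iron. For the value per gram of oxide, I will multiply that result by about 0.70. The starch contributes nothing to an iron assay, so there is no coating mass to subtract.

Finally I will average the three runs and combine their scatter with the uncertainty of the assay. My note to the fish group will state that the mass came from total iron and give the field amplitude and frequency, since heating depends on both. Everything I need for Friday is already here.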